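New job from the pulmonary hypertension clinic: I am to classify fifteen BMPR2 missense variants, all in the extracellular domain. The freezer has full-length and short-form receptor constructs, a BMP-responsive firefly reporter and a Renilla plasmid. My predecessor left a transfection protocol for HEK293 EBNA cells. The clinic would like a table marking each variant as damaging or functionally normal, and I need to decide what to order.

The main purchase is cells. HEK293 EBNA is a production line, and it can show normal signalling and surface expression for a variant that fails elsewhere. It may fold borderline proteins better, in which case knocking out its endogenous receptors wouldn't help. I can use it to find strong binding defects, but never to call a variant normal.

1. I'll use pulmonary endothelial cells as my primary host and confirm in a liver-derived line.
2. I'll flag changes at glycosylation sites, cysteines and buried positions as possible folding defects.
3. Both hosts need wild type, empty vector, benign variants, a binding-defective variant and, if I can get one, a mild folding or glycosylation mutant. The binding control fails even in forgiving cells. If the mild mutant passes, that host can't support normal calls.
4. I'll establish a wild-type signal first. Full-length BMPR2 may express too poorly, so I'll probably need the short form, which would be useless for tail variants. It signals without added ligand, probably through serum or cell-derived BMPs, so I'll serum-starve, keep unstimulated wells and titrate DNA below saturation.
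5. I'll divide firefly by Renilla, then compute (variant − empty vector)/(wild type − empty vector) within each host. Constructs, readout and timing stay the same, and I'll measure surface receptor in both.
6. Each host's benign and pathogenic controls set its thresholds. My table will say normal only for a pass in both hosts, and damaging for a failure in both, whatever EBNA cells show. The rest are host-dependent or indeterminate.
7. Where hosts conflict, I'll compare surface-to-total ratios and glycan maturation.

The evidence behind this precaution is slight, the mechanism is unproven, and assay differences could explain some of the apparent masking. An EBNA plate run alongside with an identical readout will let me check for myself.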